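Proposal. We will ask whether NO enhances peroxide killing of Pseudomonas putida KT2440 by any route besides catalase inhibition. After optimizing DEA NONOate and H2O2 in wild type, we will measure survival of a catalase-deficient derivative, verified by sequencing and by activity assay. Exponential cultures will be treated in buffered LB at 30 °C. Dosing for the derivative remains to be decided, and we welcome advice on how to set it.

Review. Residual catalase would be the standard objection, but the activity assay answers it.

My concern is the order of work, in which optimization precedes removal of the presumed main target. An optimum reflects all of a compound's actions, favourable and unfavourable. It may sit far above what a minor pathway requires, in a range where a counteracting effect can erase that pathway's contribution.

In E. coli, high NO doses win by inhibiting catalase, while a second route, through blocked respiration, saturates at about a twentieth of the dose. Without catalase, the excess protects, possibly by binding iron, and sensitization largely disappears. I can only suspect this in P. putida, but it would lead you to dismiss a real route.

Please specify a fresh titration of both agents in the derivative, extending the donor well below the wild-type optimum. Use an oxygen electrode to find the least donor that halts respiration, and cover that dose to roughly five times it. Cross this series with peroxide doses bracketing bacteriostasis, including each agent alone. For orientation, catalase-deficient E. coli responds to 0.06 mM donor with 0.5 mM H2O2. Keep your wild-type dose for comparison, and accept a negative only if it holds across all combinations.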